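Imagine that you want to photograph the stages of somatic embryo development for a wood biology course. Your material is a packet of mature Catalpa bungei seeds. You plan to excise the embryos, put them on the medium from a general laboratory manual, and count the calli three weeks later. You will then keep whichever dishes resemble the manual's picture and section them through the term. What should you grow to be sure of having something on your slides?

Here, the forerunner of embryogenic tissue is green, compact callus, which your manual would probably have you throw away. Its standard recipe, 2,4-D with little cytokinin, tends to leave these explants brown and dying. Use MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid, and expect a good half to form green callus. Carry that onto DKW and then back to MS salts, keeping cytokinin dominant throughout. Only then will a few pieces become embryogenic. We know little about variation between genotypes, so rehearse with your packet before term.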